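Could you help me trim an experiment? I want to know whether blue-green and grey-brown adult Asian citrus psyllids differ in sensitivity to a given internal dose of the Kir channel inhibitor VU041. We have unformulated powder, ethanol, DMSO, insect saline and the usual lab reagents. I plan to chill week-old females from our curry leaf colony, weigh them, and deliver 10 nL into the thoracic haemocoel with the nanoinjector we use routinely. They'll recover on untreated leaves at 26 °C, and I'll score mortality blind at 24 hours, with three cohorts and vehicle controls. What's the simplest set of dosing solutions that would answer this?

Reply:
The simplest series would ordinarily be a DMSO stock diluted into saline, so it is worth checking what that could deliver. A psyllid weighs roughly half a milligram and contains perhaps 300 nL of water, which dilutes your injection about thirtyfold. VU041 is lipophilic, and even if saline with 1% DMSO held 100 µM, you would reach only about 3 µM internally, before losses into fat. That is around the level needed to inhibit sensitive insect Kir channels, and killing could take much more. You may well need millimolar solutions, where precipitation in the needle would make the delivered dose unknown.

Neat DMSO should dissolve enough, but 10 nL weighs 11 µg, or about 2% of the insect. That carries a real risk of killing or weakening it, and a lighter morph would get proportionally more. Vehicle controls would reveal the damage only after you had spent the cohorts. Ethanol offers no clear escape, since it brings a similar burden and evaporates at the tip.

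The other concerns are smaller. Your weights let you express dose per milligram, and the injected volume, about 3% of body water, should be tolerable. Chilling and recovery are common to both morphs.

I would use one DMSO stock to make five threefold dilutions, all in the same DMSO and saline mixture, plus that vehicle alone, fixing the mixture with two small checks first. Inject about twenty females of each morph with 10, 25, 50 or 100% DMSO, and keep the strongest that leaves roughly 90% alive at 24 hours. Then find the highest VU041 concentration that stays free of crystals in it for a whole session, and confirm that it kills well over half of a small batch. That becomes your top dose. If it falls short, these solvents cannot support the comparison. I am fairly sure delivery is your main constraint, though unsure how wide the usable window will be.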